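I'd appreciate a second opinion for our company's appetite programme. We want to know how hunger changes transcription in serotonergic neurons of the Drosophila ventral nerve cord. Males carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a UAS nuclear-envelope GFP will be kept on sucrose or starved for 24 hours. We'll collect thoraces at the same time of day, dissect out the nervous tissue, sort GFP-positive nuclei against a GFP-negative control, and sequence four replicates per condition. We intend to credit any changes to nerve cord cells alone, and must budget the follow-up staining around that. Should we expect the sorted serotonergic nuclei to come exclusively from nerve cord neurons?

A nucleus will be labelled if its cell expresses Trh-Gal4 and has lost the Gal80 cassette through Flp driven by tsh-LexA. Excision is permanent, so even transient developmental tsh activity could permit labelling outside the adult nerve cord. The genetics alone therefore cannot guarantee location, and the GFP-negative control would not recognise a fluorescent nucleus from the wrong tissue.

The most important alternative source would be serotonergic neurons in the brain, including the subesophageal region. Collecting thoraces removes their cell bodies. Descending axons remain, but they bring no nuclei into the sort, and any RNA released from them should contribute only minor background. Cells in the abdomen are likewise excluded, while the abdominal neuromeres of the cord are retained because they sit in the thorax.

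That leaves other thoracic cells. The foregut and its associated ganglia pass close to the cord, but they are separate structures that come away with the gut during an ordinary cord dissection. Leg and wing sensory neurons have peripheral cell bodies, so their nerve stumps add no neuronal nuclei. Residual muscle, fat and glia would need both cassette excision and Trh-Gal4 activity to be labelled, making a substantial contribution unlikely. Incomplete excision would lose some target neurons without introducing foreign ones, and a day of starvation would not change these anatomical boundaries.

The sorted nuclei can therefore be expected, with good confidence, to come from nerve cord neurons, apart from the trace impurities of any sort. The dissection supplies the restriction that the genetic intersection alone might lack. The experiment can go ahead as planned, with follow-up staining budgeted for the nerve cord.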